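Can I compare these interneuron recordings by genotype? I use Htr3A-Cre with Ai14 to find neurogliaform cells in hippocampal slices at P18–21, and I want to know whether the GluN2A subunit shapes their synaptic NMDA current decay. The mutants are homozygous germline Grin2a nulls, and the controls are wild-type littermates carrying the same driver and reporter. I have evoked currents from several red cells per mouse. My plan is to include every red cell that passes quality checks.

Pooling all red cells by genotype is the standard analysis, and its weakness appears when Cre has to make the deletion, because fluorescence does not guarantee loss of the target. With Htr3A-Cre and floxed Grin1, a rough expectation is that only a quarter of labeled neurogliaform cells lack NMDA current, while half keep NMDA/AMPA ratios above 1 in younger and older pups alike. Nkx2.1-Cre gives almost total loss with that allele. Such crosses need calibrating driver by driver, with cells classified individually and escapers used as internal controls.

Your mutants, however, are germline nulls. Every cell inherited two disrupted copies, and Cre only supplies the color. No cell can escape the deletion, so your plan is right.

1. Confirm each animal's genotype, and apply the same criteria for cell identity, series resistance and leak to both groups, preferably blind.

2. Use currents isolated with GABA and AMPA receptors blocked, at a common holding potential and temperature. Check in a few cells that AP5 abolishes the response.

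3. Average the sweeps from each cell and fit the decay. For two exponentials, calculate the weighted time constant as (A1 × τ1 + A2 × τ2)/(A1 + A2), where each A is a component's amplitude and each τ is its time constant.

4. Include all acceptable cells and compare genotypes, using either one mean per mouse or a mixed model with mouse as a random effect.

5. Report the difference with its confidence interval, and show the individual cells and animals.

Expect NMDA current to remain in the mutants, since receptors containing other GluN2 subunits still function. A large response is therefore no reason to exclude a cell or move it to the control group. You also have no need to collect extra recordings to allow for escapers.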